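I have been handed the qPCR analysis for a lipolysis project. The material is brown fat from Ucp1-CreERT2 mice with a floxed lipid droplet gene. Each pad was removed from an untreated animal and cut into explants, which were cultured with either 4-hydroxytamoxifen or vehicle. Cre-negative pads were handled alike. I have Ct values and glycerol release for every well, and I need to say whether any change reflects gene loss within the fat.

A rushed write-up could wrongly offer the brain as an alternative explanation. That worry belongs to mice dosed alive, where this driver can, on limited evidence, recombine in scattered choroid plexus cells despite normal hypothalamic, striatal and liver mRNA. For those, I would name the site and survey a reporter cross before selecting PCR tissues. These pads left the body before induction, so the brain cannot contribute. I will calculate expression as 2^(−ΔΔCt), compare glycerol release within each donor, and check the Cre-negative explants for drug effects.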